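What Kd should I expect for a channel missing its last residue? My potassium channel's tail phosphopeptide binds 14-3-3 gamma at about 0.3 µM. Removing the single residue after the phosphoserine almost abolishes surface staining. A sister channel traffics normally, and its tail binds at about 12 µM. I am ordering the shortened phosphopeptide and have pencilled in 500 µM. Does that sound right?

Surface staining arises after a kinase modifies the tail and 14-3-3 binds it. Your deletion can impair both steps, whereas a synthetic peptide arrives fully phosphorylated.

Scale from the parent by roughly 3 to 25, giving about 1 to 8 µM. That would be tighter than your functional sister channel. Few tails support this rule, so verify it with a broad titration.

Then assess phosphorylation independently, using a short kinase reaction and a phosphate-affinity gel of cell extracts. If the mutant does outbind the sister tail, affinity alone cannot explain the lost staining.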